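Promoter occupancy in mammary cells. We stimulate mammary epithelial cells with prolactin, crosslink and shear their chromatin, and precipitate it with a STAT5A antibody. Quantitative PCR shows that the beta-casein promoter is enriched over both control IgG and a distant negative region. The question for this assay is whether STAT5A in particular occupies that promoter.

Most people would first check the antibody by Western blot, but selectivity there cannot exclude capture of STAT5B, with its attached DNA, during precipitation.

1. Blot input, IgG and IP material selectively for both paralogs, because beads can concentrate STAT5B that is invisible in the input.
2. Repeat the precipitation and PCR identically in STAT5A-knockout cells, because mixed dimers could explain STAT5B in wild-type pulldowns.
3. Compare the inputs, since increased STAT5B would exaggerate cross-capture.
4. If STAT5B and the promoter both persist above IgG, report the paralog as unresolved, because the signal can arise without STAT5A.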